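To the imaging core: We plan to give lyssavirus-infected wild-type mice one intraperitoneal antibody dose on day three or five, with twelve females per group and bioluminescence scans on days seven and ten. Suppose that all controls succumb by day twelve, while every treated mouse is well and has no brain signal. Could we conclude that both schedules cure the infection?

Thanks for the outline. All your observations fall soon after a treatment that won't be renewed. As an inhibitor wears off, whatever it has merely contained can start spreading again. In your mice, virus could persist at the inoculation site while antibody keeps the brain dark, so you could report cures in animals that later die.

That result would establish delay only. Even in wild-type mice, virus can return two to three weeks after one dose, and kill more than two months after infection. This isn't seen consistently between labs, so test it in your model. Book scans of the inoculation site, spine and brain across four months, then check survivors by quantitative RT-PCR. Earlier treatment usually wins, though limited evidence suggests exceptions, so compare the two schedules on survival at the end of that period.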